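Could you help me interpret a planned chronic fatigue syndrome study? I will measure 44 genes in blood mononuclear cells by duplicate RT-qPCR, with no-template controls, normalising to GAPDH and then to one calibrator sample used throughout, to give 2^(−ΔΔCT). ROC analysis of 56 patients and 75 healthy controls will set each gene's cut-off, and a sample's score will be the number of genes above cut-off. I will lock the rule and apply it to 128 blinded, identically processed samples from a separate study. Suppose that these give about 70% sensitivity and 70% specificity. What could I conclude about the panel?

We can start by writing out what the calibrator does. For each gene, 2^(−ΔΔCT) is the sample's 2^(−ΔCT) multiplied by a constant. Could an odd calibrator distort the separation? It would have to affect samples differently, but we use the same one throughout. Every value and its cut-off scale together, leaving the rankings, ROC curves and scores unchanged.

Next we consider overfitting, since 44 cut-offs come from only 131 people. That would flatter the training figures, but our 70% figures come from a locked rule applied blind to separate samples, so they escape that bias.

Now we size the result. With roughly equal groups among the 128, each figure has a 95% interval of about 11 percentage points either way, comfortably better than chance. The likelihood ratios are about 2.3 for a positive result and 0.43 for a negative one. At 10% prevalence, only about a fifth of positives would be true cases.

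We could conclude that the panel has real but modest ability to distinguish patients from controls, replicated in independent samples. It misses about 30% of patients and flags about 30% of controls, so it is too weak for diagnosis alone. Distinguishing other fatiguing illnesses would need its own comparison.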